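A neurophysiologist would assume that normal calcium signals in an axon mean normal firing. But I read that fly memory neurons expressing the channel NaChBac for several days can keep those signals while hardly spiking. Slow depolarisations, helped by local compensation, probably sustain the calcium entry.

My other reading was on the Golgi, which dispatches proteins around the cell. Disable the sorting factor AP-1, and cargo can still depart with little or no delay, through tubules that rely on microtubules. In both systems, a stand-in keeps the measurement up after the usual route has gone.

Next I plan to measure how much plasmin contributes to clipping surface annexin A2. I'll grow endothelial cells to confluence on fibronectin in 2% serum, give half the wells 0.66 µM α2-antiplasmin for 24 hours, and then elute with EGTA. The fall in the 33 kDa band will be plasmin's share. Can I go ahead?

I too would be removing one route and watching only the outcome. Plasmin is my spiking or my AP-1, and the band is my calcium signal or departing cargo. If another protease stands in, I'll see little change and wrongly decide that plasmin can't be involved.

These cultures can have just such a protease. A chymotrypsin-like activity, probably from serum, can make most of the band, concealing plasmin's similarly sized fragment. Keeping the protein whole takes inhibitors of both.

So I'll run four arms: untreated, α2-antiplasmin, 30 µM fresh chymostatin, and both inhibitors. I'll test stripped cells separately, since plasmin shows more clearly there, and note band position and sharpness. Fragments that survive chymostatin, but disappear when α2-antiplasmin is added too, will be my evidence for plasmin.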